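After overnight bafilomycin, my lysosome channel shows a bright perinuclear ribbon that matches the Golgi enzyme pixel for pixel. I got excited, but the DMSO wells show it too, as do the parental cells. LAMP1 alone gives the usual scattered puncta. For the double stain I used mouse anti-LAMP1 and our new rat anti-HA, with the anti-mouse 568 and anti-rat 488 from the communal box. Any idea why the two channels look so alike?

Your anti-mouse 568 is most likely binding the rat anti-HA. Mouse and rat IgG are similar enough that this is common unless the secondary is adsorbed against rat. It would copy the Golgi signal into the lysosome channel regardless of treatment, and explains why LAMP1 alone looks normal.

To check, stain with rat anti-HA and both secondaries, leaving out anti-LAMP1. Alongside it, stain with anti-HA and only anti-rat 488. A 568 ribbon on just the first coverslip confirms cross-reactivity. A ribbon on both means bleed-through, so acquire sequentially and narrow the emission window.

The fix is an anti-mouse explicitly adsorbed against rat, paired with an anti-rat adsorbed against mouse. Read the species list, because even "highly cross-adsorbed" doesn't always include rat. Alternatively, use a rabbit anti-LAMP1, or apply directly conjugated anti-HA last, after finishing the LAMP1 stain and blocking with normal mouse serum.

I'm assuming your parental cells also express the HA-tagged enzyme. If they don't, they shouldn't have an HA ribbon at all, so check the line's identity and test anti-HA on known untagged cells. Either way, restain before judging the bafilomycin effect, since these images can't tell you about colocalisation.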